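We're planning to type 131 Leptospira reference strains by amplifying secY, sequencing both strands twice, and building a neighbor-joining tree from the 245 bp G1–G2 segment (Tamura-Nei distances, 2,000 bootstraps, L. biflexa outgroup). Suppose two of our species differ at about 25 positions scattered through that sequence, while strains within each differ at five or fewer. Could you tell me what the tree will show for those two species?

Neighbor-joining groups sequences using their pairwise distances, and the bootstrap asks how often each group returns when alignment columns are resampled. What counts is how large the gap between species is relative to the variation within them, and how many sites support it.

Here, 25 differences in 245 bp is about 10%, or roughly 0.11 substitutions per site after Tamura-Nei correction, compared with about 0.02 at most within each species. The fragment is short, but that hardly threatens a split this large. Each resampling includes roughly 63% of the original columns, so a typical replicate retains about 16 of the 25 distinguishing positions, and essentially none will lose them all.

The tree should show the two species as separate, tight clusters, joined by a path much longer than the branches within either. Bootstrap support for their separation should be high, probably at or near 100%. Within each cluster, some strains will be identical and much of the branching order will be weakly supported, but you will be able to assign strains clearly to one species or the other.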